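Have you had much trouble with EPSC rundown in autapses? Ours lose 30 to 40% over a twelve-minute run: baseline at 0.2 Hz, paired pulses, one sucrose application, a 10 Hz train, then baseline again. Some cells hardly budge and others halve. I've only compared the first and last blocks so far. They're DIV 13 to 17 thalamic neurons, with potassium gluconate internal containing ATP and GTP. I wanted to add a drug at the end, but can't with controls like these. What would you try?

Some rundown is common in autapses, but with that much variation I'd first suspect rising series resistance, especially after sucrose. Plot every EPSC against time in your existing recordings, alongside access or, failing that, the sodium current.

A step down after sucrose, with slower EPSCs and a smaller sodium current, points to access. Use 2 to 3 megohm pipettes, compensate about 70%, and reject changes over 20%. A drop after the train that creeps back suggests incomplete recovery, so wait two or three minutes before the final baseline. A steady decline from the start with stable access suggests washout or stimulation-dependent rundown. For that, try 0.1 Hz and freshly thawed internal kept on ice, with 4 mM MgATP, 0.3 mM GTP and 10 to 15 mM phosphocreatine.

Next session, interleave a few cells given only baseline stimulation for twelve minutes. If they hold up, the sucrose or train is responsible.

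I'd also move the drug earlier: let the cell settle for three minutes, then record baseline, drug and washout, with time-matched vehicle cells. Sucrose and trains can go in separate cells. If the drug is slow or irreversible, preincubate and compare sister coverslips.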